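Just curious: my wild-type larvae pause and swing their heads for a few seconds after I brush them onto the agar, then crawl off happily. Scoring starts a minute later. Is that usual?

Yes, that's completely normal. Larvae often stop briefly when touched or moved, and the head swings, usually called head casts, are how they sample their surroundings before choosing a direction. You'll see the same movements later whenever they pause to turn.

Since yours crawl off within seconds, a minute is plenty of settling time. Keep using a soft, damp brush and the same delay for every group, and carry on as you are.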